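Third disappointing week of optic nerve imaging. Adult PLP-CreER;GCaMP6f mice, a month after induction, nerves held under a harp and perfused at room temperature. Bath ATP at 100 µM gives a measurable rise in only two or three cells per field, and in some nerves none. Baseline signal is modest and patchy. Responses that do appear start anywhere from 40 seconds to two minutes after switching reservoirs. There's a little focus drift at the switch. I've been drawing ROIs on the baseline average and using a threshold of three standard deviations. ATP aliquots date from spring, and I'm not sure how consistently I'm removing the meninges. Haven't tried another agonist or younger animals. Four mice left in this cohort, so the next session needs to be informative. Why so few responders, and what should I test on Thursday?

My best bet is that too little ATP reaches the cells. Residual meninges and densely packed myelin slow entry while ectonucleotidases break it down, which fits the late, variable responses. Next come genuinely weak responses in adult oligodendrocytes, dim cells missed by your ROIs, and sparse recombination. Old ATP is less likely if it stayed frozen at neutral pH.

Before Thursday, register your existing movies and draw ROIs on a response-minus-baseline image, since healthy GCaMP6f cells can be nearly invisible at rest. Exclude frames with focus shifts.

Then use one mouse, keeping its second nerve to repeat whatever works:

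1. Time dye arrival through the perfusion beforehand, because dead volume may explain much of the delay. Aim for 2 to 3 ml/min and match reservoir heights to reduce drift.

2. Remove the meninges carefully without stretching the nerve, allow 30 to 60 minutes of recovery, and image at 32 to 35°C. Start with an ACSF-to-ACSF switch to measure false positives.

3. Bath apply fresh, pH-adjusted 100 µM ATP, then puff the same concentration just under the surface in the same field, with a red dye to confirm delivery and a vehicle puff as a control. Many more responders with the puff means access is limiting.

4. Try 1 mM ATP in the bath, allowing ten minutes of washout between applications. This may also recruit P2X7 receptors, so improvement alone doesn't prove poor access.

5. Finish with 10 µM ionomycin, judging superficial cells. Widespread brightening after failed puffs means the indicator works and ATP sensitivity is low.

6. Fix both nerves and stain for GFP and CC1. Few double-positive cells indicate poor induction, whereas plentiful labelling without an ionomycin response suggests tissue health or imaging problems.

Use local application for the remaining three mice if access is the problem, or repeat tamoxifen if labelling is sparse. If ATP is simply a weak stimulus, try 10 mM potassium or suction electrode stimulation at 25 to 50 Hz for 30 seconds.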